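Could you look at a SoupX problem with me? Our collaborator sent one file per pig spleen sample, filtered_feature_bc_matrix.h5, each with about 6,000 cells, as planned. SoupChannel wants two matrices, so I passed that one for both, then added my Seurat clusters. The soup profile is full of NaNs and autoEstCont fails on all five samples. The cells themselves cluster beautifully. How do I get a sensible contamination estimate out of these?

The NaNs come from passing the filtered matrix twice. SoupX estimates the soup from droplets with fewer than 100 UMIs by default, and those have already been removed, so it divides by zero. The failure says nothing bad about your samples.

The best fix is to get the empty droplets:

1. Ask your collaborator for raw_feature_bc_matrix.h5 from the same five Cell Ranger runs. It is a standard output, so nothing should need rerunning. Get web_summary.html too. If the raw files are gone, DropletUtils can rebuild them from molecule_info.h5, or you can rerun the FASTQs.
2. Load both matrices with Read10X_h5, check that the genes match, and run `sc <- SoupChannel(raw, filtered)` for each sample.
3. Add clusters with `sc <- setClusters(sc, clusters)`, using a vector named by barcode. Strip any prefixes or suffixes Seurat added when merging, and subset the filtered matrix beforehand so every cell has a label.
4. Run `sc <- autoEstCont(sc)` and `out <- adjustCounts(sc, roundToInt = TRUE)`, then rebuild your Seurat object. Estimates around 2 to 10% are ordinary.

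If only the filtered files survive, I would use DecontX from the celda package, which works without empty droplets. Run it per sample on the unnormalised counts, supplying your broad cell types as z.

You can also stay with SoupX by setting `calcSoupProfile = FALSE` and giving setSoupProfile a data frame with genes as row names, `counts = Matrix::rowSums(filtered)`, and est as those counts divided by their total. This is rougher, because it misses RNA from lysed red cells, which can matter in spleen.

Whichever route you take, check that haemoglobin and immunoglobulin transcripts fall in T cells while CD3E holds steady. Look those genes up in your pig reference first, as some may be missing or listed only by Ensembl ID. If they are barely present in T cells to begin with, carrying on without correction is reasonable.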